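If you assay DNA repair, you naturally expect more nuclear extract to cut more DNA. With only a little DNA fixed in the well, you can get less cutting. The extract probably brings other proteins that sit on the substrate and keep the enzyme away.

Someone digesting blood plasma with a protease meets a similar surprise. Richer mixtures show proportionally less cleavage, and dialysing away the small solutes removes the trend. Both measurements suffer from something delivered with the material of interest.

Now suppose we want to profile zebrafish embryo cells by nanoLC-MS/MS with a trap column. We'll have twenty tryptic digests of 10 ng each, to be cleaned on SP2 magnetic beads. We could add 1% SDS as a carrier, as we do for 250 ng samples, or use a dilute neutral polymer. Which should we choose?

Our peptides are the material of interest, and the carrier gets delivered with them. The chemistry differs, but we should suspect another low reading, with real proteins scored as missing. Plant digests withstand 5% SDS at 250 ng. At 10 ng, just 1% wipes out roughly three quarters of identifications, probably because detergent lingers.

So take the polymer, specifically polyethylene glycol, mixing sizes 200, 400, 600, 3000, 4000 and 8000 equally. You couldn't guess it from its reputation as a contaminant, but 0.01–0.1% before SP2 can more than compensate for clean-up. For zebrafish, verify that with triplicates at 0, 0.01 and 0.1% beside unprocessed clean digest, and use the least that gives the whole benefit.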